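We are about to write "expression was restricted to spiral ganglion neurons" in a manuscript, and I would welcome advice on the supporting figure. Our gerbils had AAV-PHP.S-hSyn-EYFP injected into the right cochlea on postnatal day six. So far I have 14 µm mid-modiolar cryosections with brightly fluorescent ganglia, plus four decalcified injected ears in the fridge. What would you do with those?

Use them to test that sentence. Even with hSyn, most inner hair cells may be positive after neonatal injection, and your cryosections contain too few to establish otherwise.

Slice the four ears at 220 µm on a vibratome, perpendicular to the modiolus, exposing hair cell rows alongside their neurons. Immunolabel EYFP with anti-GFP, hair cells with anti-calretinin and neurons with anti-parvalbumin. Clear, collect confocal stacks, and report both labelled fractions per turn. Score hair cells against mean non-neural background plus two standard deviations. If they exceed it, drop "restricted".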